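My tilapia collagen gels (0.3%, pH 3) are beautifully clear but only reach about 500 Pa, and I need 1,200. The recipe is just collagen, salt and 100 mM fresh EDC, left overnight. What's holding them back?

Missing NHS is your likeliest limit. EDC's reactive intermediate hydrolyses quickly, and NHS turns it into a longer-lived ester that forms more crosslinks. I'd try these in order:

1. Keep your collagen and salt, skip neutralising, and use 80 mM EDC with 8 mM NHS. Hold NHS:EDC at 0.1, since stiffness is less predictable at 0.5 or above. Mix on ice, cast promptly and leave overnight.
2. If that falls short, raise collagen to 0.5%, since stiffness climbs steeply with concentration, or try 50 mM MES at pH 5 to 5.5 to improve coupling, checking clarity.
3. If haze is acceptable, form fibrils at neutral pH first, then crosslink in that MES with 50 mM EDC and 20 mM NHS.

Lots vary, so compare 50, 80 and 100 mM EDC at the 0.1 ratio in one overnight run. Stiffness levels off beyond that. Stay at or below about 25 °C until crosslinked, because acidic tilapia collagen unfolds in the low thirties.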